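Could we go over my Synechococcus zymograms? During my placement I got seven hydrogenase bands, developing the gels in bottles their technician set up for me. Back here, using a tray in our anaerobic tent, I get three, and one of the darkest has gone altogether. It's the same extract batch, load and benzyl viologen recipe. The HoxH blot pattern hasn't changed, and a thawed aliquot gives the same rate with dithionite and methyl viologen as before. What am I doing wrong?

My best bet is too little hydrogen. Those bottles were probably gassed with pure hydrogen, while a tent holds only a few percent. That makes benzyl viologen harder to reduce, and some forms can drop out even if they stained strongly before. Your blot and assay suggest the enzyme is fine, but the dithionite assay doesn't depend on supplied hydrogen.

Run duplicate lanes and develop one in the tray and the other in a sealed bottle, with the stain sparged for 15 minutes and the headspace filled with pure hydrogen. Gas it outside the tent, away from ignition sources, and match temperature and time. Add a third lane under nitrogen to check that all seven bands really depend on hydrogen.

If the bottle doesn't restore them, check these next:

- The enzyme may need reductive activation, or residual oxygen may be bleaching the viologen. Add dithionite until the stain just holds a faint blue.
- The tent may be cooler than their incubator. Try 30 °C and develop for longer.
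- Reduced viologen may be diffusing away. If your recipe lacks it, add 1 mM triphenyltetrazolium chloride to fix the bands.

Ask the technician which gas they used and whether they added reductant, as those steps often miss the written recipe.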